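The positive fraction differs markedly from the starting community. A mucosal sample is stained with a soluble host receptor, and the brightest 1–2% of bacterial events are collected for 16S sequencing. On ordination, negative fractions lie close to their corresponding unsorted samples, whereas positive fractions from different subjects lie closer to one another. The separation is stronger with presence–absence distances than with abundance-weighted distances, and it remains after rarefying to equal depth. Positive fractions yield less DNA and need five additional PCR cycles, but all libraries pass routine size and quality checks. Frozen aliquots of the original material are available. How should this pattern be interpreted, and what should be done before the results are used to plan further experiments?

Suspect low-biomass contamination first. Reagent or sorter DNA would make low-yield positives converge, especially on presence–absence distances, and neither rarefying nor library checks address it. Negatives should resemble the input, since you removed only 1–2%. Real binding may still lie underneath, because sorting can lift rare binders above the detection limit.

Before choosing targets:

- Check whether the shared taxa increase as DNA yield falls. List those undetected in inputs separately, without enrichment scores.
- Re-sort frozen aliquots, collecting equal numbers of positive, negative and ungated bacteria. Include a no-receptor staining control.
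- Sequence these alongside sheath and extraction blanks, using identical cycle numbers.

If the small ungated fractions also converge, the pattern is technical, so collect more events and screen out contaminants with decontam. Pursue taxa reproducibly enriched over matched controls and blanks, even skin or environmental organisms undetected in inputs. Confirm them by staining isolates with and without a competing ligand, and check their origin by targeted qPCR on the original material.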